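When two things can move a score, a group rich in the irrelevant one gets a label it hasn't earned. Take land cover scores merged from several maps. A low forest score can mean few trees, or that the maps disagree. A plant recorded in badly classified country therefore seems to avoid forest, and nearly everything else. The score mixes habitat with uncertainty. Now, to the animal house.

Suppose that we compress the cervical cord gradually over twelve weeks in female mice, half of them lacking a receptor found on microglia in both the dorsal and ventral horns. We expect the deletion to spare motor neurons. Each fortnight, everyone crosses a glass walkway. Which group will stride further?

You want to say the knockouts. But gait is our forest score, strength is the trees, and pain is the disagreement. Dorsal horn microglia influence pain, in a direction we can't predict for this deletion. If sensitivity rises, stronger mice may take shorter, wider steps, probably to protect their paws, and we would call a protective deletion harmful.

So measure nociception too, using von Frey filaments and tail flick at baseline and every walkway session, including in shams. Judge motor capacity at week twelve by swimming, which unloads the paws, and by a rotarod accelerating from 3.5 to 35 rpm. Keep them off that rod until the endpoint, since practice might rehabilitate them.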